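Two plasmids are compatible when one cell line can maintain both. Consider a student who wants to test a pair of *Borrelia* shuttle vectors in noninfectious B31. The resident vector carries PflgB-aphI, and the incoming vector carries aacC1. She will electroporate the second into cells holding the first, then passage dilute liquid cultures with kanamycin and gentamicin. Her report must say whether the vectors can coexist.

Most people would first use the standard 40 µg/mL gentamicin and take continued growth as evidence of coexistence. Yet B31 with the resident cassette alone can grow at that dose, requiring about 80 µg/mL for inhibition. The incoming vector could be absent from a thriving culture.

Before electroporation, expose the recipient, its unmarked ancestor and an aacC1 strain to doubling concentrations from 10 to 320 µg/mL. Reproduce the medium, inoculum and length of the intended passages. Score motility by dark-field microscopy after at least four days, and check for yellowing several days later.

If the recipient grows at 40, the student can safely write, "The parent tolerated the standard dose, probably owing to its kanamycin cassette." Writing "the cassette caused the tolerance" would go too far, since a spontaneous change could also account for it.

In that event, she should try 80 µg/mL or more, choosing a dose that inhibits the parent, with kanamycin at 200 µg/mL and a no-DNA culture in parallel. She should claim coexistence only when PCR detects both vectors in passaged clones.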